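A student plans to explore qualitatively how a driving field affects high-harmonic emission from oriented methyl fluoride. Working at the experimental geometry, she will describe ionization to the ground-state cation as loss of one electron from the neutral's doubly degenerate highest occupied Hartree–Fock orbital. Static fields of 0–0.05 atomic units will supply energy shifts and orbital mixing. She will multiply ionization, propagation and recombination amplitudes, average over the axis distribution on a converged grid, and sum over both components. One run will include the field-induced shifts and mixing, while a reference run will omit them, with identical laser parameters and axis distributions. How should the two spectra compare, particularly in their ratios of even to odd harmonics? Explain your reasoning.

Even harmonics arise because successive half-cycles produce unequal bursts from an oriented polar molecule. With the field's sign reversal factored out, odd harmonics depend on the sum of the two complex amplitudes and even harmonics on their difference. The reference run will already contain even harmonics, since ionization and recombination differ at the two ends.

The field adds further asymmetry. The neutral and cation have different dipoles, so the ionization energy shifts oppositely on successive half-cycles. An illustrative dipole difference of 1 debye gives roughly 0.5 eV at 0.05 atomic units, enough to alter tunnelling appreciably and add several tenths of a radian during the electron's excursion. Orbital mixing also changes the ionization and recombination amplitudes.

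Could neglecting correlation and relaxation spoil this comparison? It would if the hole had the wrong character, but the ground cation is predominantly a single hole in the degenerate e orbital, with the next states several electronvolts higher. The approximation changes numerical energies and dipoles while preserving the symmetry and polarity responsible for the effect. Both runs also share the same starting orbitals, so it is adequate for this qualitative purpose.

Both spectra should therefore show odd and even harmonics with broadly similar cutoffs, but distinctly different even-to-odd ratios. The ratios will rise where the field-induced asymmetry reinforces the intrinsic one and fall where it opposes it, so their maxima and minima can move to different harmonic orders.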